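Polymer specks narrower than a hair can form while chemists are grafting chains onto dissolved cellulose. Add water, and the cellulose solidifies around them. No washing removes them, and an infrared spectrometer counts them as successful grafting.

Biochemists can likewise flatter the enzyme Sirt4, whose trimming of peptides is often followed through the breakdown of a helper molecule. One peptide also provokes that breakdown without being trimmed. In each case, a side reaction is entered in the main reaction's account.

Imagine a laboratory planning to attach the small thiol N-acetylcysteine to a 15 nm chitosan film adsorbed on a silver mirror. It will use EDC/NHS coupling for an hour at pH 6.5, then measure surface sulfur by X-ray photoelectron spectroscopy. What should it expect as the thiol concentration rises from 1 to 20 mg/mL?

Sulfur will probably rise, but silver binds thiols, and any attached to the mirror would pad the grafting figure just as the specks do. The cost could exceed a miscount. On gold, excess thiol apparently displaces such films, so more sulfur can mean less coating. On silver this remains a suspicion, but no correction factor would restore a lost film.

To find out, the laboratory should compare thickness and silver signal with a buffer-only control at every concentration. Thinning with more exposed metal would indicate detachment, and on gold these warnings arrive before metal-bound sulfur can be detected. It should discard conditions showing either film loss or metal-bound sulfur, and only then choose the lowest concentration at which thiol loading flattens.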